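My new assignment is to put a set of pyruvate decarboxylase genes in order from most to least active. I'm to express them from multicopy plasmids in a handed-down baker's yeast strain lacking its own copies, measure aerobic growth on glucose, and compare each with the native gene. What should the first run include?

My only benchmark sits in the same inherited host as the candidates. Such a host can cap growth, making enzymes about 30-fold apart in activity look equal. So I'll first grow the wild-type parent beside empty vector, the native gene and a weak but working enzyme, replicated in assay medium. If native rescue reaches most of the parental rate, say 70%, and clearly outgrows the weak enzyme, I'll screen. If it falls far short or the two rescues tie, I'll order the genes by activity in extracts.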